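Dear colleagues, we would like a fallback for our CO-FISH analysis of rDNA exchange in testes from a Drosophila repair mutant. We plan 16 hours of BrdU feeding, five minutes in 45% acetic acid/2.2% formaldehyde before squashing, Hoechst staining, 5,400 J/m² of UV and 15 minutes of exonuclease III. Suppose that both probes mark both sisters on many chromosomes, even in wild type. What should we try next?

Thank you for the details. We would begin with the steps that could alter the DNA before the probes ever reach it. Processing can create species that the starting material lacked, and these are easily taken for biological variety. PCR users see this when long and short products pair into looped hybrids, whose extra gel bands suggest transcripts that don't exist.

Your case would share that pattern, though not its mechanism. The acidic fixative probably leaves breaks in both strands, so that digestion is no longer confined to the one containing BrdU. Doubly marked sisters would suggest frequent exchange and could bury a true difference between genotypes. More stringent washing is unlikely to help, because the probes would be bound to their correct sequences.

Five minutes in 45% acetic acid can be enough for hybridization that owes nothing to BrdU, so change that first, preferably before your initial run. Combine 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water to make 13% acid/4% formaldehyde, and fix for 4–5 minutes. Include males of each genotype given no BrdU, and hold off scoring until their fully processed slides are essentially free of signal.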